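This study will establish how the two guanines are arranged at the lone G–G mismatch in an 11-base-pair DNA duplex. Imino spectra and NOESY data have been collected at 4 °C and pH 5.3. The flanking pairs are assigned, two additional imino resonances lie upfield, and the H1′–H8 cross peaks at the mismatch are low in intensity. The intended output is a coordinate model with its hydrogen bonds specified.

Our working hypothesis will be a Hoogsteen pair interconverting between syn–anti and anti–syn, with the anti imino bonded and the syn imino exposed. Low intensities will not become anti restraints, since interconversion can broaden syn peaks. Nor will we count bonds from imino peaks, since exposed protons can persist under these conditions. We will lock one orientation with an N1-methylguanine substitution and measure C8 shifts. Acceptance will require a C8 approximately 4 ppm downfield of helical anti values, together with loss of the syn imino and minimal movement of the remainder.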